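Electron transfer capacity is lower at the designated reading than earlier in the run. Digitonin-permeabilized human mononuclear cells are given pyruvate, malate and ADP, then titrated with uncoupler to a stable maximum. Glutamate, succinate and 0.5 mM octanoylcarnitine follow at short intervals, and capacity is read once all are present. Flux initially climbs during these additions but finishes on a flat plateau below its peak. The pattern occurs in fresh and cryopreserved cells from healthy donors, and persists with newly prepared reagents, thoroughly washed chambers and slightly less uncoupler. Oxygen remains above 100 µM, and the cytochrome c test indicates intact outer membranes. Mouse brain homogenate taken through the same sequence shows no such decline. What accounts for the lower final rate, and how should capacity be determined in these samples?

The likeliest cause is inhibition by the 0.5 mM octanoylcarnitine. This dose can lower uncoupled flux in permeabilized mononuclear cells, though the mechanism is unclear. With closely spaced additions, the rise from succinate can hide the start of the fall. Tolerance differs between preparations, so the brain result does not clear this dose for mononuclear cells, and the cytochrome c test would not detect such inhibition.

Less likely are prolonged uncoupler exposure and excess digitonin. Both tend to cause continuing drift rather than a flat plateau, and your lower uncoupler dose and intact outer membranes also count against them.

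One split sample should settle it:

1. Take both chambers through uncoupler, glutamate and succinate, waiting for a stable rate after each.
2. Add octanoylcarnitine to one and the same volume of vehicle to the other, then watch for five to ten minutes.
3. If only the octanoylcarnitine chamber falls, you have the cause. Titrate it into the control chamber in 25 to 50 µM steps to find where inhibition begins.
4. If both fall, repeat with uncoupler added last. If the decline survives that, retitrate digitonin and shorten the run.

For capacity, omit octanoylcarnitine and read the stable plateau with pyruvate, malate, glutamate and succinate. Confirm the maximum with another small uncoupler step, since the optimum can shift as substrate supply increases, and subtract residual oxygen consumption after rotenone and antimycin A. Report this as NADH plus succinate pathway capacity. Fat usually adds little once both pathways are supplied.

The drop does not itself mean that fat oxidation is defective. Measure that separately in the coupled state, as the rise above ADP and 0.1 mM malate with the lowest saturating dose of octanoylcarnitine, or about 10 to 40 µM palmitoylcarnitine checked for inhibition in the same way.

For existing runs, use the rate just before octanoylcarnitine wherever it had stabilized. Otherwise, treat the peak as a lower bound. Avoid a blanket correction factor, because sensitivity may vary between donors.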